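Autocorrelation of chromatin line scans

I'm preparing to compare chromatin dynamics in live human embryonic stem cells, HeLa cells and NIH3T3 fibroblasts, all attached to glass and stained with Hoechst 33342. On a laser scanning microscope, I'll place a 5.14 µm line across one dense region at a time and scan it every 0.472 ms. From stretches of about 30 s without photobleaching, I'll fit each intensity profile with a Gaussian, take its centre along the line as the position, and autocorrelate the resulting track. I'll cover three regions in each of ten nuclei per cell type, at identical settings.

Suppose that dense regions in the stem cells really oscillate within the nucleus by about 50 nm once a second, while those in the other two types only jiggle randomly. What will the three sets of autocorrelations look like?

Although 50 nm is below optical resolution, a bright profile's centre can be located much more finely than its width. Each track contains about 64,000 lines and 30 cycles, and independent fitting errors contribute only at zero lag, so they will not conceal the rhythm. You measure motion along the line, so regions moving nearly perpendicular to it will give weaker signals.

Most stem cell autocorrelations will therefore oscillate, with troughs near 0.5 and 1.5 s and peaks near 1, 2 and 3 s, fading if the rhythm is imperfect. The HeLa and NIH3T3 curves will decay towards zero, with small irregular wiggles but no reproducible period.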